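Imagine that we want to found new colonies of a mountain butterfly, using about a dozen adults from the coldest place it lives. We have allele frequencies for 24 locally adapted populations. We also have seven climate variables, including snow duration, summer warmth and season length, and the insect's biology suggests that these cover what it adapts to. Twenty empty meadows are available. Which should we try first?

Most people would put all seven variables into one latent factor mixed model. But 24 populations cannot untangle correlated predictors, and the noisy coefficients can rank meadows worse than simple climate distance. Instead, standardize the variables and fit each alone. Stack the effects as columns of B, with a row for each of L SNPs. Then favor meadows with the smallest geometric offset, dᵀBᵀBd/L, where d is the scaled climate difference from home. You will double-count shared effects, which tends to hurt less. Support comes only from simulation, so check whether your ranking survives dropping each population.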